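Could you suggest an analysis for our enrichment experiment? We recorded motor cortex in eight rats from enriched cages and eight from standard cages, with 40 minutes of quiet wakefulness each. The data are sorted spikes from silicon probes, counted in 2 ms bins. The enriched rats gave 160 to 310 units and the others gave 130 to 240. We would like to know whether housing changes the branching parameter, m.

Fit the decay of correlation across many lags, using all your well-sorted units. For each rat, sum the spikes into A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k. Keep one lag range throughout, spanning several multiples of τ = −2 ms/ln(m).

Unequal counts become a worry when spikes from a fixed set of neurons are pooled into slow frames, as in calcium imaging. That combination can drag m down in the smaller recordings and calls for a common neuron count. Your bins are only 2 ms wide, so the slow pooling is absent and I would keep every unit. Evidence for fast electrical recordings is limited, but refitting a few random subsets will show whether m stays flat.

Screen for drift by also fitting a line and an exponential with an offset. Drop a recording if the line beats the plain exponential, the offset more than halves the squared residual, or the τ estimates differ by over twice the smaller. Check that time shuffling removes the slopes, then compare housing groups with one m per rat.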